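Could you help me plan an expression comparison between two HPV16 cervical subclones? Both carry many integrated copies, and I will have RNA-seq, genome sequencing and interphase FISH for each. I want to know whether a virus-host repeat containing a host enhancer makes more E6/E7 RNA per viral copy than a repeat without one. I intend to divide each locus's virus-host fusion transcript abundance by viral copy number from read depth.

Settle the denominator first. Read depth counts all viral copies, including any outside the alternating repeat. W12 subclones can carry virus-only arrays as well, and one dominant breakpoint pair with one FISH focus won't warn you. Most copies can be virus-only even when viral depth barely exceeds flanking amplification, which would make your repeat look far too weak per copy.

1. Examine both subclones by fiber-FISH with viral and flanking probes and a counterstain. Include fibers lacking flanking signal, and distinguish spaced viral signals from continuous virus-only runs. Keep fiber percentages out of the calculation, since they do not measure copy shares.

2. Run Southern blots of the sequenced passages, using a full-length viral probe and diluted standard. Use a non-cutter for episomes and, separately, a single-cutter that separates junction bands from genome-length DNA.

3. Estimate repeat copies as read-depth copies × junction-band signal ÷ total viral signal in the single-cutter lane.

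4. Take your numerator from reads spanning each unique virus-host junction, which virus-only repeats cannot produce.

Divide that normalized abundance by the estimate from step 3, and compare the subclones as approximate culture averages.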